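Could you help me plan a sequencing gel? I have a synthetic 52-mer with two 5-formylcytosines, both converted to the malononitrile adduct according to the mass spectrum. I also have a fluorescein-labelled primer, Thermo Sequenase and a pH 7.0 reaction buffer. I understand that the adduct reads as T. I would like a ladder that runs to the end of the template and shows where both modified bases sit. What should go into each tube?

The most important choice is to keep dATP low and dGTP high. Although the adduct is known for reading as T, your enzyme inserts both A and G opposite it at pH 7.0, and it pauses after A. Extra dATP would therefore put more truncated products into every lane and weaken the ladder before your second site.

1. Give every tube final concentrations of 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP.
2. Use 3 pmol primer, 4 pmol template and 2 U enzyme per 10 µL reaction.
3. Make four sequencing tubes containing, respectively, 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP and 3 µM ddTTP. The adduct gives some ddGTP termination, so these alone could make it look like C.
4. Make a fifth with 112.5 µM 3,7-dideaza-ddATP, which may need custom synthesis. Hold the pH at 7.0, where this base is protonated and pairs with the adduct in preference to T. Use less if it gives bands at template T positions.
5. Make a sixth without terminator.
6. Incubate at 60 °C for two hours, since insertion at the adduct is slow, and run a denaturing gel.
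7. Assign an adduct only where lane five has a strong band beyond the background in lane six.

If lane six shows heavy pausing, reduce the dATP:dGTP ratio further, scaling each ordinary terminator with its dNTP. Compare stalled with full-length product, and watch for fresh stops caused by too little dATP. Mass spectrometry of the stalled strand can tell you which base went in.

Expect a qualitative read with some residual pausing. Support for this recipe is limited to short synthetic templates like yours, so recheck the ratio if you change the enzyme, pH or length. It is unvalidated for PCR or genomic DNA and unsuitable for C-to-T conversion assays, which need A insertion.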